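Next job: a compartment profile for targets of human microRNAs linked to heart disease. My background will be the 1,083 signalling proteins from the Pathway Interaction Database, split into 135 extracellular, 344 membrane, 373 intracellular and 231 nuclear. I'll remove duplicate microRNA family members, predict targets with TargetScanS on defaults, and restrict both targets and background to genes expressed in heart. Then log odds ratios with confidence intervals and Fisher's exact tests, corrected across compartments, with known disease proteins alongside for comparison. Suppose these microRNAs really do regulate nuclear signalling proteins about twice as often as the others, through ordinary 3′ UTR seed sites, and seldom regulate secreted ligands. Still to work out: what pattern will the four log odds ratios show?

I'll start with the arithmetic, comparing each compartment with the other three. As a rough illustration, suppose 15% of membrane and intracellular proteins are targets, along with 30% of nuclear proteins and 4% of extracellular ones. Before the heart filter, that gives about 52, 56, 69 and 5 targets respectively. The natural log odds ratios are then about +1.0 for nuclear, −1.7 for extracellular and −0.2 for each of the other two. Those small negatives arise because their comparison groups include the heavily targeted nuclear proteins.

Could my choice of predictor create or erase this pattern? Programs do disagree about individual genes, but to reverse a twofold difference, their errors would have to favour particular compartments strongly. Here the regulation works through ordinary 3′ UTR seed sites, which are just what TargetScanS looks for. Missing a similar fraction everywhere mainly costs me power, while scattered false positives pull the ratios towards zero. Neither should flip the main signs.

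I also wonder about UTR length, since nuclear regulators often have long, conserved UTRs that collect more predicted sites. That could inflate the enrichment somewhat, and it would matter if I claimed the preference was unique to heart disease microRNAs. But I'm describing where their targets lie, and the preference is real by assumption. Filtering both targets and background for heart expression keeps that comparison fair.

So I expect a clearly positive nuclear value, roughly +0.6 to +1.0, and a clearly negative extracellular value, perhaps −1 or lower, with membrane and intracellular values near zero or slightly negative. The extracellular interval will be widest because so few targets fall there, especially after filtering. Nuclear enrichment should survive correction given a reasonably sized target list, while the two middle compartments probably won't reach significance.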